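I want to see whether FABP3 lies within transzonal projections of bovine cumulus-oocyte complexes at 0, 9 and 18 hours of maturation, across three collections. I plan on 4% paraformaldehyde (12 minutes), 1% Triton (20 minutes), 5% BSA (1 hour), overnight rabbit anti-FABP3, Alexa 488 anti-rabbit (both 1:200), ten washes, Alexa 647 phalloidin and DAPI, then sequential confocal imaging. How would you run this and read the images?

Let's imagine we reached the wrong answer despite a clean secondary-only control. That control can't see rabbit IgG sticking to the zona, where a flattened stack could superimpose it on projections. However, stickiness should give haze or scattered spots, and is unlikely to trace individual actin strands through successive optical sections.

Could we instead miss real signal? FABP3 is small and soluble, so 1% Triton might extract some while cumulus cell bodies still look positive. Because we crosslink first, wholesale loss is unlikely. We'd try gentler permeabilization only if intact projections appeared empty.

So we can run your protocol as written, keeping the cumulus attached, mounting with spacers, and including secondary-only and matched rabbit IgG controls. We'll collect sequential equatorial stacks with a high-aperture objective and fixed settings. In single sections, we trace phalloidin strands across the zona and score FABP3 that follows them above adjacent background. For each time and collection, we report projection number and the fraction positive separately, because projections should be retracting by 18 hours. Signal repeatedly following those strands supports FABP3 localization in transzonal projections at confocal resolution, though it doesn't establish transport into the oocyte.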